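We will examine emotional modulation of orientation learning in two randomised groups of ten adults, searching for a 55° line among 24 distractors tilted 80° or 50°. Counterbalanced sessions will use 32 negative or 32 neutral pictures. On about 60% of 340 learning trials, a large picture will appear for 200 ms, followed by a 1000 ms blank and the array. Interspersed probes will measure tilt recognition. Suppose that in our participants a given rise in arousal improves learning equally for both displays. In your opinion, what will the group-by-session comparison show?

I start with what is being compared: each person's negative-minus-neutral difference, set against the same difference in the other group. The 80° distractors are 25° from the target and make search easy, while the 50° distractors are only 5° away and make it hard. That baseline difference subtracts out. Since a given rise in arousal helps both equally, an interaction would need either unequal rises or unequal measurement of the same benefit.

Could the pictures arouse one group less? Hard search might raise background arousal or draw attention away from them. But each large picture appears alone and ends a full second before the array, so it does not compete directly with the search. Sustained effort could blunt the response somewhat, but it would have to remove much of it to produce a clear interaction with ten people per group. Habituation is also matched: about 204 presentations of 32 pictures gives six or seven viewings each, which should weaken the effect similarly in both groups.

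Could the probes register equal learning unequally? Distractors at 50° may push the remembered target towards steeper tilts, whereas those at 80° should bias it less or in the opposite direction. A stable bias appears in both sessions and largely cancels. Raw accuracy near floor or ceiling could compress one group's gain, so I would estimate the precision and centre of the recognition curve separately. Nothing given shows that the probes, as distinct from the search, would reach those limits.

I expect better tilt learning in the negative session by a similar amount in both groups, with no reliable group-by-session interaction, alongside poorer search with the 50° distractors. The shared benefit may be modest after habituation. Arousal ratings or pupil responses would confirm that the pictures acted similarly in both groups.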